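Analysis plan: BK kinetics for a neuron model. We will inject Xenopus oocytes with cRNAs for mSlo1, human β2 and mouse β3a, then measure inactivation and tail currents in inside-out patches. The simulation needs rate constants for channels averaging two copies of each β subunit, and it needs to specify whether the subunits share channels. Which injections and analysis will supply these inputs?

Equal injections would yield mostly β2 kinetics. Although β3a populates channels well alone, β2 has roughly a sixfold advantage per unit of cRNA when they share an oocyte.

We will therefore inject β2:β3a at 1:4, 1:8, 1:12 and 1:24, holding β2:α at 1:1 by weight and using the same stocks and oocyte batch. We will record how trypsin removes inactivation over time, taking digestion time constants from each subunit expressed alone.

Composition will enter the models as the effective β2 fraction, p = sQ2/(sQ2 + Q3), where Q2 and Q3 are the injected β2 and β3a amounts and s is β2's advantage. Random mixing and segregation will each be fitted to all four time courses with one shared s.

Is this sure to work? The excess can be relied on for clear β3a tails, and the conversion applies whether the bias arises in translation or in assembly. Six is only an approximate fitted value, so we will estimate our own s. The neuron model will take its kinetics from the mix whose fitted p is nearest 0.5.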